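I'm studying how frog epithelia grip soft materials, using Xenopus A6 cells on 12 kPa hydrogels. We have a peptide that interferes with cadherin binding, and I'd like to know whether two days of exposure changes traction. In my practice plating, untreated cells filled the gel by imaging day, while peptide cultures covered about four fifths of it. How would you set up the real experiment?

Most people would first seed extra peptide cells and compare two closed sheets. That is a fair comparison, but it answers only for closed sheets. Control traction can shrink to around a third as the last gaps fill. If peptide cultures stay at a middling level, the coverage you choose determines the sign of your result. This rests on slim evidence from other cells, so check it in A6.

Find seeding densities that give you untreated and peptide cultures at both 80% and 100% on the same day, after equal exposure. Run the four together on two or three gels apiece, on at least three occasions. Never count a nearly filled field as closed.

Using one reconstruction setup, obtain root mean square traction within the cell outline, and average within gels and then runs. Work out ln(peptide/untreated) at each coverage. The closed value minus the open value, with its confidence interval across runs, tests whether the effect depends on coverage.

Finally, draw both groups' absolute tractions against coverage and cell density. If only the controls move, higher peptide traction at closure does not establish increased contractility.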